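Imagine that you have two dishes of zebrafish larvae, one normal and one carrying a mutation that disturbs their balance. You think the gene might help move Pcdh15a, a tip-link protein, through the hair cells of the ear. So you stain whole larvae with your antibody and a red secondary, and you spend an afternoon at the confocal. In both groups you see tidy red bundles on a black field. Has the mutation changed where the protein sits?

You can't tell yet. Look at your normal fish. The protein is made in the cell body, yet you see none there. If the mutant lost that pool, what would change in your picture? Nothing would. And even poor transport can deliver enough to light a bundle.

So choose your detection for the faintest place you care about. Follow the primary with a biotinylated secondary, then avidin-biotin-peroxidase complex in azide-free block, then fluorescent tyramide. The enzyme deposits many dye molecules around each antibody.

Try wild type first, starting with tyramide at 1:50 for 20 minutes. Vary the antibody dilution and timing until cell bodies stand clear of background while the signal is still rising. Then give every genotype exactly that treatment.

You're boosting background too, so leave the primary out of one tube, and check that cytoplasmic staining falls in fish lacking Pcdh15a. Keep your ordinary stain for scoring bundles. Say "weaker" or "stronger," because this nonlinear reaction can't give fold changes. Experience with it across targets is thin, so compare the two stains yourself.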